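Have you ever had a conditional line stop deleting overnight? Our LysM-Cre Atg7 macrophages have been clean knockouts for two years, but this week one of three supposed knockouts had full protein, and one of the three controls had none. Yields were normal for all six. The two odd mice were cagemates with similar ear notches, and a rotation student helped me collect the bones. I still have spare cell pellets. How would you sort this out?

This is almost certainly two swapped mice or samples. Failed deletion could explain a knockout with protein, but it wouldn't remove Atg7 from a control. One of each, in cagemates with similar notches, points to a mix-up at notching, genotyping or harvest.

Genotype the spare pellets from all six, since they tell you what was really in the dishes. Run PCRs for Cre and for the floxed and deleted Atg7 alleles, with a known knockout, a Cre-negative floxed control and water. Include the original ear biopsies if you have them.

- If the odd "knockout" is Cre-negative and the odd "control" is Cre-positive with a strong deleted band, the swap is confirmed. Biopsies that match your records put it at notch reading or later, while reversed biopsies put it at the original genotyping or recording.
- If the pellets match their labels, the lysates were probably switched during preparation or loading. Make fresh lysates and blot again for Atg7, along with LC3 and p62. True knockouts should have little or no LC3-II and accumulate p62.
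- Only if a Cre-positive culture still has full protein would I investigate deletion itself. Check first that it is homozygous floxed, then recheck its parents.

If the pellets are small, use a sliver for DNA and save the rest for protein. A faint undeleted band in a true knockout is normal with LysM-Cre, so don't let that throw you.

Once DNA and protein agree, you can reassign the two samples and keep the data, recording the correction and checking any other tissues from those mice. If either culture looks like a mixture, as it could if bones were pooled, drop it. Re-genotype any remaining cagemates before using or breeding them.

Next time, handle one mouse at a time, have both of you read the notch, and freeze a tail tip labelled to match the bone tube. I wouldn't change anything about the line.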